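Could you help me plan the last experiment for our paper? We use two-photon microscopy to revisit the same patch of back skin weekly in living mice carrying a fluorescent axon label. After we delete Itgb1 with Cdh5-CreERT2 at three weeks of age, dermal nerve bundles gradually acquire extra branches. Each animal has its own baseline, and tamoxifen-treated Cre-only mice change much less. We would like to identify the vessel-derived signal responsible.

First establish which cells are responsible. Perineurial cells, which wrap these bundles, express VE-cadherin and are recombined by your driver, and losing a receptor there can alter branching. Baselines and Cre-only animals cannot separate sheath from vessel.

Repeat your imaging with Krt19-CreERT, which reaches perineurium but spares skin vessels. Include a Cre reporter and compare labeled bundles in mutants and controls at matching hair stages. Extra branches would support a perineurial role, while no change could reflect sparse deletion. Crediting vessels requires a driver verified to spare perineurium. Meanwhile, write "Cdh5-expressing cells."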